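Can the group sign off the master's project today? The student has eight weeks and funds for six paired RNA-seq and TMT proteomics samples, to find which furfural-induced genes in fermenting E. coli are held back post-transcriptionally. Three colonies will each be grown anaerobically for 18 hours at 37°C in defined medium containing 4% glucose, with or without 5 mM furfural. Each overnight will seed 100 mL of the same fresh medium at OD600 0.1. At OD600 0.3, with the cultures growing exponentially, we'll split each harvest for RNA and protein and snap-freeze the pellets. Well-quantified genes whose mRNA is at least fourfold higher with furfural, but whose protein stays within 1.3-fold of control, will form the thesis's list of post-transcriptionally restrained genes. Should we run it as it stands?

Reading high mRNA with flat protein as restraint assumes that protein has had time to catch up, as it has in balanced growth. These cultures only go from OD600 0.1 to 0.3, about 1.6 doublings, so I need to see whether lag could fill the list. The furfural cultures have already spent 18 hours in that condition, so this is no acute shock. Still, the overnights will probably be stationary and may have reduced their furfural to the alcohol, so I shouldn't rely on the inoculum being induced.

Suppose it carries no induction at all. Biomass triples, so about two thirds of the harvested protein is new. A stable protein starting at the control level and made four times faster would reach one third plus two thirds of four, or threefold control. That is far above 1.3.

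That sum assumes, without any test, that the control starts at its own exponential level. It too comes from an 18-hour culture. If it starts at C times that level, the ratio becomes nine divided by the sum of C and two, which falls to 1.3 when C is about five. A fivefold excess in the control overnight would thus put an ordinarily translated gene on the list.

The arithmetic cannot tell me whether furfural's targets behave that way. That they can is a finding from measurements on fermenting E. coli, whose untreated stationary cultures can express aldehyde detoxification and sulfur assimilation genes more strongly than treated ones. Accumulated acetaldehyde is a suspected cause. The evidence is circumstantial, but it concerns the very genes the student wants to classify.

I wouldn't sign it off as it stands. I'd take each culture through three successive rounds of growth from OD600 0.03 to 0.3 in its own fresh anaerobic medium, harvesting the last. That gives about ten doublings, dilutes overnight protein a thousandfold and renews the 5 mM furfural each round. It costs a few days and still uses six paired samples. Since TMT compresses ratios, I'd also check that other induced genes show clear protein increases before trusting the flat ones.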